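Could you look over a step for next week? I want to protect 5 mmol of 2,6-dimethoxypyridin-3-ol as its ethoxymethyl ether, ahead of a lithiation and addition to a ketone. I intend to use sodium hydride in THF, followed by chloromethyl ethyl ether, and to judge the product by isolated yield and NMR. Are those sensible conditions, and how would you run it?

Your conditions are the right ones. The substrate that needs special treatment with this reagent is 4-formyl-3,6-dimethoxy-2-pyridone, which can react at either nitrogen or oxygen. It goes entirely to nitrogen with silver carbonate in benzene, and the resulting derivative fails in a later LDA addition to a ketone. That compound calls for diisopropylethylamine in DMF.

Your hydroxyl, however, is at position 3, so it cannot tautomerise to a 2-pyridone. Both oxygens next to the ring nitrogen are already methylated. The compound will behave as a phenol and give the O-ether.

Suspend 6 mmol of sodium hydride in dry THF under nitrogen at 0 °C. Add your 5 mmol of pyridinol slowly and let hydrogen evolution finish. Working in the hood, add 6 mmol of chloromethyl ethyl ether, which is volatile and carcinogenic. Warm to room temperature and follow by TLC. Cool, quench cautiously with aqueous ammonium chloride, extract and purify. Record your usual spectra, dry the ether well and go on to the lithiation.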